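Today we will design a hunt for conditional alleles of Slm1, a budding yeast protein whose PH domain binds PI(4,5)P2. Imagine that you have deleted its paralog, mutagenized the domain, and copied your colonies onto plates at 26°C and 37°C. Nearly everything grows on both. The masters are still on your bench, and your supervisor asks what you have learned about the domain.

If you answer that it tolerates mutation across that range, you may overstate its function and undercount your conditional alleles. You have assumed that the hottest plate is the hardest test. But heat changes the cell too, and one thing it raises is PI(4,5)P2, which might prop up a weakened pocket. A mutant can fail at 35°C and grow respectably just two degrees higher.

So go back to the masters, all of them, and replicate to 26, 35, and 37°C. Wait two days, then collect colonies that grow in the cool and fail on either warm plate. Why all of them? Because retesting only your existing hits can never find a colony you passed over.

Next, spot the candidates alongside wild type at 26, 30, 35, and 37°C, with a thermometer in each incubator. Repeat any recovery, and call the temperature of poorest growth restrictive. Our knowledge of such reversals rests on a few alleles of a different protein, so Slm1 may behave conventionally. Keeping both warm plates lets you find out.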